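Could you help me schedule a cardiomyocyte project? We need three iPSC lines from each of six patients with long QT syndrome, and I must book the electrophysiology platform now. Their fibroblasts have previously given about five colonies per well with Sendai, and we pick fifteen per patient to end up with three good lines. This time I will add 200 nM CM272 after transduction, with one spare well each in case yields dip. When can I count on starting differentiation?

Remove the CM272 before you book anything, because with it you could reach day 30 without a single line. It induces type I interferon response genes, which probably stop Sendai from replicating the RNA that supplies your factors. Your spare wells would share that fate.

Base the schedule on untreated cultures. Fifteen picks at five colonies per well means three wells per patient. Keeping your spare makes four each, or 24 in total. Count and pick around day 30, then add your usual time for expansion, vector clearance and quality control to get the differentiation date. Confirm the platform booking once colonies are established.

If one patient yields too few, repeat with episomal plasmids and give CM272 after transfection, titrating from 200 nM for 48 hours. It can roughly triple yields with that vector, although it will not save time.

The Sendai warning rests on limited evidence. To examine it, use surplus cells for three drug wells and three vehicle wells, measuring OAS1, MX1, MX2, vector RNA and viability during the first week. Let no deadline depend on them.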